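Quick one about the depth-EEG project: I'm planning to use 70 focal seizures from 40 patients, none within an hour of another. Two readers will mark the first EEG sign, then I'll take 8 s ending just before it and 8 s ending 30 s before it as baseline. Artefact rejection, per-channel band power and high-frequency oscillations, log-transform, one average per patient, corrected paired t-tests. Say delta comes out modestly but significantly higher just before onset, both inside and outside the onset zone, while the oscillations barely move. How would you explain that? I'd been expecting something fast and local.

The detail I'd look at first is that your preictal window ends right at the marked onset. Readers can place that mark a little late, so the last fraction of the window might contain early seizure activity.

For that to explain your result, though, the leaked activity would have to look like your result. Early focal seizure activity should be concentrated in the onset zone, and it commonly brings fast rhythms or sharp discharges that raise the higher bands too. You would be seeing delta both inside and outside the zone, with almost no change in high-frequency oscillations. With two readers marking the very first sign, a late mark is a poor explanation for that pattern.

I'd therefore read it as a modest, distributed increase in slow activity during the seconds before onset. Delta reflects slow, coordinated fluctuations across large neuronal populations, so a plausible explanation is that the wider network shifts into a state in which the focus can more easily ignite. Changes in inhibition or in thalamic and arousal input could do that, although power measurements won't distinguish them or show that the slowing causes the seizure.

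Your expectation of something fast and local fits the onset itself, which you have deliberately excluded. High-frequency oscillations can mark where the epileptogenic tissue is without climbing just beforehand. They are also intermittent, so 8 seconds gives limited sensitivity to small changes, and anything already elevated 30 seconds earlier will cancel in your comparison.

I'd report a widespread preictal delta increase relative to 30 seconds earlier, with effect sizes and confidence intervals for each zone, and no detectable accompanying rise in high-frequency oscillations. That supports involvement of a network extending beyond the focus as the seizure approaches.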